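A 40 kDa band grows on blots of some DNA-damaged cells as focal adhesion kinase fades. It looks like a piece cut from the kinase, but is FRNK, a separately made protein identical to the kinase's tail. Its unique transcript reveals what its size cannot.

On brain blots, secreted and full-length amyloid precursor protein migrate almost together. An antibody against a domain that they share stains both, so calling the band "secreted" can exaggerate secretion. Each blot invites us to name a band after the occupant we expected.

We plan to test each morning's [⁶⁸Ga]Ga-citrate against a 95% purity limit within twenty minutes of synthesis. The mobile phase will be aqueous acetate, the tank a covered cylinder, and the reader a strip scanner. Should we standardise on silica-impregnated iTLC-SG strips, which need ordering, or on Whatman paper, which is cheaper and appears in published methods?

Either test identifies product solely by distance travelled, and will add any fellow traveller to its total. On paper, free gallium can give two peaks, near Rf 0.2 and 0.95. The second passes for citrate as FRNK passes for a fragment, and swells the result as full-length protein does. A failing batch could be released. No selective probe can help, since both forms emit identical radiation, so choose iTLC-SG.

1. Dissolve 1.36 g sodium acetate trihydrate and 0.58 mL glacial acetic acid in 100 mL water.
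2. Run eluate alone first, because findings differ between laboratories. Require one peak near Rf 0.1 and nothing at the product's position, near 0.9.
3. Develop a few microlitres of product over 8–10 cm. Report the percentage of counts beyond Rf 0.5, corrected for background and decay.
4. Develop another iTLC-SG strip in acid-citrate-dextrose solution A. Record origin activity as colloid, without subtracting it again from purity.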